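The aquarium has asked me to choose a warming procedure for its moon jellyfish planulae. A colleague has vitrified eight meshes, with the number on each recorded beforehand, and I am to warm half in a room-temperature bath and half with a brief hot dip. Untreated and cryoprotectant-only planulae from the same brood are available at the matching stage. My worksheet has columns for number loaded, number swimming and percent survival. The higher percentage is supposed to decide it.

This worksheet assumes that one swimmer means one original planula. Vitrified coral larvae can apparently crack into pieces that look and swim normally, and these are also soft, ciliated bodies. If they behave similarly, I could pick the procedure that breaks more of them. The coral evidence is limited and may not carry over, so I need to measure.

At 24 hours I'll count only forward swimmers shaped like the controls. Then I'll photograph a random hundred or so from each group with a stage micrometer, in shallow wells with a flat meniscus. From fitted ellipses I'll estimate V = (4/3)πb²c, taking b and c as the major and minor semi-axes. A glance won't do, since losing two thirds of the volume takes only about 30% off the length.

I'll compare histograms even if every count is below the number loaded, because deaths could conceal splitting. The cryoprotectant-only group will help me recognize plain shrinkage.

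I'm adding a column for median volume relative to untreated planulae. Wherever it falls well below one, I'll treat the percentage as a ceiling on whole-larva survival and won't choose on that percentage alone.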